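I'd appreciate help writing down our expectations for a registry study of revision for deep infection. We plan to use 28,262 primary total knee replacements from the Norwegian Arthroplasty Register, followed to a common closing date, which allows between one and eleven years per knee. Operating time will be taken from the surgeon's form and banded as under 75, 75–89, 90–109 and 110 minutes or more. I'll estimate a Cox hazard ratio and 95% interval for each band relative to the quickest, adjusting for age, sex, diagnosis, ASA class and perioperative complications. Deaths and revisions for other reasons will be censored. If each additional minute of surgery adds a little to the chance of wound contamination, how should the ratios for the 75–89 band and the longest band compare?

If contamination risk accumulates minute by minute, each band's excess hazard should roughly follow its extra operating time. Taking typical times of about 65, 82, 100 and 125 minutes, the 75–89 band adds around 17 minutes to the reference and the longest adds around 60, or three to four times as much.

Contamination in theatre mostly leads to revision in the first year or two, so it is fair to ask whether one hazard ratio can cover eleven years. A fading effect would make each ratio an average over the times when events occur, somewhat below its early value. But infection revisions cluster early, every knee has at least a year of potential follow-up, and the later dilution applies to all the bands. Changing their order would require long operations to become substantially protective later, which your mechanism gives no reason to expect.

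At a rough infection revision rate of 1%, you would have about 300 events across four bands, enough to detect a ratio near 1.5 but generally not one near 1.1.

Write down that the 75–89 band should have a ratio only slightly above 1, with an interval that may well include 1, and that the band of 110 minutes or more should have the largest ratio and the best chance of excluding 1. For illustration, 1.5 in the longest band would go with roughly 1.15 in the 75–89 band.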